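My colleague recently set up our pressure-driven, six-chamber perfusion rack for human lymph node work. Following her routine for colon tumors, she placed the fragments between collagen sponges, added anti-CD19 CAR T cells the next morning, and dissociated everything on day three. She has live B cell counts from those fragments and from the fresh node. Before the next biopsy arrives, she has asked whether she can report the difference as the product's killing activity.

Lymphocytes readily leave cut lymphoid tissue under flow, probably because little anchors them. Collagen sponges do not hold them well, whether pressure or a syringe moves the medium, and viability suffers as well. Her difference therefore combines washout, death in culture, and killing. It cannot be assigned to the product.

The most valuable change is to enclose the tissue in agarose. I would repeat the work this way.

1. Cut four 3 mm cubes per chamber. Use matched fresh pieces to measure cell number, viability, and B cell fraction.
2. Cover each set with 300 µL of 0.5% agarose at 40 °C and allow it to gel. Omit the sponges.
3. Secure the gel and add 10 mL of medium. Program the rack to push and pull 3 mL at 1 mL/min, with five-second pauses.
4. At 24 hours, add CFSE-labeled CAR T cells to the medium. For a 1:1 ratio, multiply the chamber's total tissue cells by the B cell fraction. Give a matched chamber the same number of untransduced cells.
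5. After another 48 hours, dissociate two cubes for subset and Annexin V/DAPI staining. Section the other two to verify entry, since cytometry includes cells clinging to the outside.
6. In a chamber without added T cells, calculate retention as tissue cells divided by tissue plus medium cells, scaled to all four cubes. Express viability and subset frequencies relative to the fresh node.
7. Report killing as the reduction in live B cells relative to the untransduced control.

She should not peel away the gel before dosing. Despite its fine pores, small numbers of CAR T cells arrive and measurably reduce B cells in that time. This approach rests on few samples from a single laboratory, so she should use spare chambers to compare both mounts on our rack.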